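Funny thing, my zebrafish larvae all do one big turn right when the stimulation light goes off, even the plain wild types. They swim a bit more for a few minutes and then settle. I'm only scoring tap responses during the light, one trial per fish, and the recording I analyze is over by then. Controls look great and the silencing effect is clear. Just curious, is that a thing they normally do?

Yes, that's completely normal. Larval zebrafish react to a sudden drop in light, and you're seeing both of the familiar parts:

1. The big turn is almost certainly an O-bend, also called the dark-flash response. The larva curls deeply and swings around, usually within a few hundred milliseconds. It is slower to start than the fast C-start you get from a tap.
2. The extra swimming is the light-off part of the visual motor response, often interpreted as a search for the lost light. It fades over several minutes as they adapt.

Neither needs an opsin, which is why your wild types do it too. It happens after your recording ends, and each fish gets only one trial, so it can't carry over into anything you score. With good controls and a clear silencing effect, you can carry on as you are.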